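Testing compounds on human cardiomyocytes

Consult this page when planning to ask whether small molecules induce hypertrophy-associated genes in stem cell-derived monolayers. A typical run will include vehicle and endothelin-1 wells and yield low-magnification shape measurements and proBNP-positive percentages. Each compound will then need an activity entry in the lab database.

It is common to enter "inactive" whenever the images match vehicle and endothelin-1 responds, but this can discard compounds that increase NPPA or NPPB approximately two- to fivefold. Such misses occur with protein kinase C modulators in one human line, and how far they generalize remains open.

1. Set up qPCR cultures at around 500,000 cells per well in 12-well plates. Smaller formats are unproven.
2. Expose them for 24 hours, with vehicle and 100 nM endothelin-1 controls. Consider adding 10 nM bryostatin-1, because a strong stimulus cannot demonstrate sensitivity to a modest one.
3. Assay NPPA and NPPB, normalizing to ACTB and 18S. Testing one gene would miss compounds that affect only the other.
4. Verify that the positive controls register. Otherwise the negatives are uninterpretable, and the cells and reagents need attention.
5. Estimate fold changes over vehicle across independent differentiations, so that the intervals reflect biological variation.
6. Apply our starting criterion, which awaits validation. Enter "inactive" only if each gene's upper confidence limit is less than 1.5-fold.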